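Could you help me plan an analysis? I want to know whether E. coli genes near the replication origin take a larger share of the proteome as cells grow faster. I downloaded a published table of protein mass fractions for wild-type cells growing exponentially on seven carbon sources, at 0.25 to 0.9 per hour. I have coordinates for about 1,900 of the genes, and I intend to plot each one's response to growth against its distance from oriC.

Gather more data before plotting. Slopes from one table carry that laboratory's errors and choice of media. Many would change sign elsewhere, enough to hide or reverse a weak positional trend.

1. Collect every wild-type, steady-state dataset covering at least a twofold growth range, aiming for dozens of conditions altogether.
2. Map them to one genome. Divide mass fractions by molecular weight and renormalize.
3. In each dataset separately, regress ln(fraction) on 0.619μ, with growth rate μ per hour, for genes detected in at least half the conditions. Use at least three points, and save slope k and standard error SE.
4. For genes present in most datasets, calculate Σ(k/SE²)/Σ(1/SE²).
5. Plot this against position x, from 0 at the origin to 1 at the terminus. Dosage alone predicts 0.5 − x. Report each dataset's trend and the sign agreement too.

Finally, rebuild everything from about 100 random subsets of conditions at each of several sizes. If the correlation is still strengthening at full size, you are probably underestimating it.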